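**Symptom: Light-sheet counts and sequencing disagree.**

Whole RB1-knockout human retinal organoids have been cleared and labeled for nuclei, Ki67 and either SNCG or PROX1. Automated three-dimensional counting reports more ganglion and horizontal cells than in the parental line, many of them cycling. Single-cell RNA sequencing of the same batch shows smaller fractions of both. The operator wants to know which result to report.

**Likely cause:** The software is accepting tumor-like cone precursors, which proliferate after RB1 loss and can carry SNCG and PROX1. Even perfect segmentation will then inflate neuron numbers and cycling rates. Requiring two neuronal markers is unreliable because several are affected, and a tumor map from another preparation cannot classify individual objects.

**Remedy:** The essential change is a cone-lineage channel measured in every counted cell.

1. Label new organoids for nuclei, Ki67, a cone marker and one lineage marker. Use SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells.

2. Validate the cone channel. RXRγ marks some normal ganglion cells, so try CRX or OTX2 if it rejects parental neurons. Confirm tumor labeling throughout the cleared volume.

3. Inspect optical slices to verify that cytoplasmic signal belongs to its assigned nucleus. Classify lineage-positive objects as candidate neurons if cone-negative and as cone-like if cone-positive. Read Ki67 in both classes.

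4. Compute contamination = double-positive objects / all lineage-positive objects for every antibody and genotype, and favor antibodies with low values. Compute cycling fraction = Ki67-positive candidates / all candidates. Export totals per organoid, since added tumor lowers percentages by itself.

5. Export coordinates as a warning check. Ganglion cells are mostly basal, while the misleading cells gather apically.

6. If cycling candidates persist, run another panel containing VSX2. Progenitors also accumulate and may express PROX1.

7. Repeat the sequencing comparison after doublet removal and multigene annotation. If a gap remains, inspect the proliferating cone cluster for the markers you stained.

**Limits:** This correction has no formal benchmark, so establish the overlap in your own line and at your own culture age. A reduced neuron count could mean either blocked differentiation or earlier death. Do not transfer the diagnosis to mouse retinoblastoma, where interneurons can themselves divide.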